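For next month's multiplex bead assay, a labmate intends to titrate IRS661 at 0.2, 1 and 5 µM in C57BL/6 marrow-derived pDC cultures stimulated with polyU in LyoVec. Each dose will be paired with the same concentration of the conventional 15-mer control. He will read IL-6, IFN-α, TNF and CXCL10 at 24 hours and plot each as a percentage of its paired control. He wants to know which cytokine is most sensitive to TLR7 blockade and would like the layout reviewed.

The main weakness is the denominator, because the 15-mer is active in these cultures. At 1 µM, it induces strong IL-6 and moderate IFN-α without agonist, and it increases the IL-6 response to polyU. It has little effect on polyU-driven IFN-α at that dose but reduces it at 5 µM. His plots would thus overstate IL-6 inhibition at one dose and could understate IFN-α inhibition at another, distorting the ranking he wants. A fresh order is unlikely to help, since the stimulation occurs across suppliers and with certified endotoxin-free material.

I recommend the following before the titration.

1. Obtain a fully phosphorothioated scramble of IRS661 and match it to the inhibitor mole for mole. At 1 µM, it leaves IL-6 and IFN-α alone in virus-stimulated 129S7 pDC cultures. That does not tell us how it behaves in C57BL/6 cells, with polyU, without agonist or at 5 µM.
2. Plate vehicle, the 15-mer and the scramble at every planned dose, with and without polyU.
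3. Put LyoVec in the wells without polyU too. The 15-mer induces IFN-α with that reagent alone, and the scramble must face the same test.
4. Read all four analytes at 24 hours. A control passes only if none rises or falls relative to the corresponding vehicle wells.
5. Replace the scramble if it stimulates. If it inhibits, either replace it or lower both it and IRS661 and test again.
6. If a replacement is needed, screen two new scrambles in the same way, avoiding the 5′ inhibitory motif of IRS661, CpGs and guanine runs. These design rules are only educated guesses, as the 15-mer itself has no CpGs or long guanine runs.

He should hold the main run until this plate is read, then rank the cytokines using only doses at which his control matches vehicle across the panel.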